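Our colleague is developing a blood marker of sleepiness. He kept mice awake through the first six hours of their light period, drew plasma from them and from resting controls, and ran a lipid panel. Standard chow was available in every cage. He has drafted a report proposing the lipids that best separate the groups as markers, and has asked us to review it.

Comparing freely fed groups is customary, but it may yield markers of nutrition, since wakeful mice can drop around 5% in weight. This varies by laboratory, so he should first check consumption and weight change from clock-matched baselines.

Should weight decline, pair-feeding would leave the deficit unexplained. He needs fasted mice permitted to sleep, or supplementation that prevents the loss, with diet-matched controls. Lipids that also shift with fasting are doubtful markers.

Should consumption climb, he must equalize it or fast both groups, and still weigh them, because bigger meals may not cover expenditure.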